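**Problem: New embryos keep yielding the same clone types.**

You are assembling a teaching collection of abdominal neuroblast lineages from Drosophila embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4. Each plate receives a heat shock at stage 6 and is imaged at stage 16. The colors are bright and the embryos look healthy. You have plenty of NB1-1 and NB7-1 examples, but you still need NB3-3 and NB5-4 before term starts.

Those neuroblasts delaminate late. Judging indirectly from clone patterns, color switching follows delamination, often after the first division, so more stage 6 shocks will help little. Shock one cohort at stages 5–8 for early lineages and a separate cohort at stage 11 (6–7 hours after laying at 25°C) for late ones. Tally lineages by cohort to check that the gaps close, and shift the shock toward the delamination time of any that remain rare. Expect many clones to lack their first-born neurons, and identify them by position and remaining axons.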